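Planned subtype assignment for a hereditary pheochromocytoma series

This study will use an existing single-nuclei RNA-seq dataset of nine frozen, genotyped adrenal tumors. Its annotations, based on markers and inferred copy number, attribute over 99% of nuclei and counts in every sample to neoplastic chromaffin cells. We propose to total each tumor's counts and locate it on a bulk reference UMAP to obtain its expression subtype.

A summed profile reflects each cell population in proportion to the counts it contributes. Where normal nuclei contribute appreciably, they sometimes draw a tumor away from its bulk position, and with results varying between labs, one would check a neoplastic-only sum alongside. Here, virtually all counts are already neoplastic, so the two sums would be essentially identical. We will therefore total all nuclei once per tumor, quantile-normalize to the reference, correct platform effects, project into the fixed embedding and assign provisional subtypes from the neighboring bulk samples.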